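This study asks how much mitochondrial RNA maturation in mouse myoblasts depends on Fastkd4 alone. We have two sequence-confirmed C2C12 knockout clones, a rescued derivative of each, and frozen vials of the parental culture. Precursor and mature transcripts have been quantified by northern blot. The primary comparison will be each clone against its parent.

Before interpreting that comparison, we will assay all six FASTK members in our parental cells by RT-PCR and immunoblot, beside mouse cells known to express them. Wild-type status does not guarantee expression: human HAP1 stocks can lack FASTKD2, although laboratories disagree. A silent relative would leave our clones missing two members, which rescue would not reveal. Any absent relative will be restored in both parent and knockouts before we estimate the effect. We will then reblot the clones and rescues, treating any rise or fall in a relative as a possible contributor.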